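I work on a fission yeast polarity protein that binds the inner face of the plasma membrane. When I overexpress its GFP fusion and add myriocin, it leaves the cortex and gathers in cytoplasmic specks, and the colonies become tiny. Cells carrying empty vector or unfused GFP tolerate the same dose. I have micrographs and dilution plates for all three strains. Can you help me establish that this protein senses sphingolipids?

First find out whether a protein with no sensing function does the same thing. In budding yeast, blocking sphingolipid synthesis can send membrane-anchored GFP into puncta in most cells and make it toxic, while unfused GFP remains diffuse. Neither of your controls would reveal that. The evidence comes from imaging and qualitative spot assays in that species, so test it in yours.

1. Attach a lipidation signal, such as the final nine residues of budding yeast Ras2 or Ste18, to the very end of GFP. Try both, since their routes may differ.
2. Use your existing vector and promoter. Verify that, without drug, the fusions reach the cortex, permit normal growth and roughly match your protein's abundance.
3. Treat them alongside your protein, unfused GFP and a binding-impaired mutant if available, at a dose that unfused GFP cells tolerate well.
4. Count cells with specks. As a separate readout, calculate growth on drug divided by growth on solvent for every strain.

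If anchored GFP behaves like your protein, report general mishandling of membrane-targeted proteins. Pursue sensing only if your protein's response clearly exceeds it.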